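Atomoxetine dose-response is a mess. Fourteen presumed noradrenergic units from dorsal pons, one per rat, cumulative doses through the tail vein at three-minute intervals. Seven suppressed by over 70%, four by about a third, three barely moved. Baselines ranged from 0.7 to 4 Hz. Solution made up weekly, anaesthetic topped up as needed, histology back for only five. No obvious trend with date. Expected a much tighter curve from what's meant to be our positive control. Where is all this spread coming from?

My best bet is mixed cell identity, with anaesthetic depth and delivery adding to the spread. Atomoxetine should reliably suppress locus coeruleus (LC) cells through alpha-2 autoreceptors, so the three flat units are the main suspects. In order of likelihood:

1. Some units aren't noradrenergic. Rates of 0.7 to 4 Hz fit LC but also its neighbours, and nine sites are unverified. Require a broad spike, a burst and pause to contralateral paw pinch, and a site within LC, judged blind to drug response. Neighbours can have broad spikes too, so check for a disproportionately late trough: with the main peak upward, divide onset-to-trough time by onset-to-zero-crossing time. Above about 1.7 suggests a candidate, but that cutoff is unvalidated in LC, so look for a gap in your own ratios before using it.

2. Anaesthetic depth varied. A top-up can mimic suppression, while lightening can mask it. Use steady delivery, hold temperature at 37 °C, and require five minutes of stable baseline.

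3. Some doses didn't arrive. Tail veins can leak unnoticed, and dead space can swallow the small early doses. Use a cannula with confirmed blood return, ideally femoral or jugular, and flush each dose with slightly more than the line volume.

4. The rate estimates are noisy. At 0.7 Hz, a 30-second window holds only about 20 spikes. Use the last 60 to 90 seconds of each interval, normalise to baseline, and check that spike height held up.

Solution age is unlikely without a date trend, though a weekly cycle could hide, so check days since preparation.

The quickest way to separate these is to get the remaining histology and line up each unit's suppression against site, waveform, baseline and top-up times. Plot individual curves too. Flat ones suggest the wrong cell or a failed line, right-shifted ones partial delivery, and abrupt steps after top-ups the anaesthetic.

End future runs with clonidine, 10 to 20 micrograms/kg intravenously, for poor responders. Silencing shows that the line works and the cell is alpha-2 sensitive, while no effect calls for a repeat through a second line. In good responders, reversal with idazoxan, 0.1 to 0.5 mg/kg, confirms the mechanism. If verified cells still scatter, extend the dose range and report individual ED50s.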